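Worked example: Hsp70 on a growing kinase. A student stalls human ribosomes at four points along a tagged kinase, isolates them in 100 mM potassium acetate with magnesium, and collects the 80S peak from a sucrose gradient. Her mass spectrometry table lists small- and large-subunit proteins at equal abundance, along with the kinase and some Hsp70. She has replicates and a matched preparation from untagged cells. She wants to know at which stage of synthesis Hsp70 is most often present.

A protein's abundance in a purified complex shows how much was recovered, but not where it was bound. This matters when a stringent wash strips away the 40S subunit, because newly uncovered 60S proteins appear able to bind Hsp70 themselves. The chaperone must then be located before it is assigned to the chain. Here, however, the particles were kept in mild salt, sediment at 80S, and contain both subunits in equal amounts. The interface is still covered, and the ordinary analysis is appropriate.

First, obtain the intensity-based absolute quantification (iBAQ) value for each protein. Average the values for large-subunit proteins within each sample to obtain a reference for the amount of ribosome.

Second, calculate occupancy as the protein's iBAQ value divided by that reference. For the kinase, base iBAQ on the peptides that each truncated construct can actually produce. A kinase occupancy near one confirms that most particles carry the intended chain.

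Third, examine the untagged preparation for Hsp70 that is recovered independently of the bait. Compare intensities from equal amounts of starting material, since this control should contain too few ribosomes to give a stable ratio.

Fourth, plot Hsp70 occupancy against chain length, showing every replicate. Remember that the tunnel hides roughly the last 30 to 40 residues. A rise suggests that binding sites have emerged, and a later fall is consistent with their burial by folding.

Finally, identify the length with the highest occupancy, provided that the differences exceed the scatter between replicates. Comparisons of the same protein across samples are more reliable than the absolute copy numbers, which iBAQ gives only approximately.

The student can report that length as the stage of greatest Hsp70 association among those sampled. She should add the usual qualification that chaperones can dissociate during isolation, so the recovered amounts may understate binding to the stalled chains in cells.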